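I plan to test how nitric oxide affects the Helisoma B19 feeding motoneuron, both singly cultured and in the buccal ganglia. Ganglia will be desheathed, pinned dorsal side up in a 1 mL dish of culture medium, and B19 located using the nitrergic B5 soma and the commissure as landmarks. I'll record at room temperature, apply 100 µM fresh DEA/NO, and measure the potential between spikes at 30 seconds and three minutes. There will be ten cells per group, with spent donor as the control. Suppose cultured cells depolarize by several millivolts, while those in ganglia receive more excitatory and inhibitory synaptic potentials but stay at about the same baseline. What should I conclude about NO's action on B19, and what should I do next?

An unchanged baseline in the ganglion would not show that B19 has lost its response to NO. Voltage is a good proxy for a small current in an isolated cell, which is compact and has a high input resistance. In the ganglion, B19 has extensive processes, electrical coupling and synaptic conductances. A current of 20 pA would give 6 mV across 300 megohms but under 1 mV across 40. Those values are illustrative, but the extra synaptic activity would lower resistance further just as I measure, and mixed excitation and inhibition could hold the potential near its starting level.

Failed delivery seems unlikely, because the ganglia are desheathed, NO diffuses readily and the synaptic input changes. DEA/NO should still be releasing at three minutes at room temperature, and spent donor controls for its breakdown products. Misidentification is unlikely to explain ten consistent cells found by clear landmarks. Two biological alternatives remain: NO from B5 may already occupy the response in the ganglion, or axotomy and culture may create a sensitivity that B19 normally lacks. These voltage records cannot rank the explanations, so I should look for a manipulation on which they disagree. If B5 and other cells already supply a saturating level of NO, stopping that supply should make B19 more negative and restore its response to the donor. Passive loading by its arbor, or a sensitivity created in culture, predicts no such rescue. Low-calcium medium would be ambiguous, since it could suppress transmission, NO production and calcium-dependent target channels at once.

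My conclusion for now is that NO acts directly on cultured B19 and may already be acting on it continuously in the ganglion. I'll pretreat ganglia with NO synthase inhibitors, use time-matched vehicle incubations for comparison, and repeat the same DEA/NO dose. Because shunting remains a fair concern, I'll track input resistance with small pulses in both groups. Recovery toward the cultured response without a large rise in resistance would support occlusion. Failure to recover would leave incomplete inhibition, shunting and culture effects open.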